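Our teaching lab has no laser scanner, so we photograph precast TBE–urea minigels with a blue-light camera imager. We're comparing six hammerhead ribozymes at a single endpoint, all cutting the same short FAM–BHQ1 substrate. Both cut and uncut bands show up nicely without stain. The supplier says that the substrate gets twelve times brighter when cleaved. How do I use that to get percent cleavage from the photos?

Leave the twelve out, since solution ratios and FRET predictions can make cleavage look much too low. Denaturing PAGE can largely disable BHQ1, likely by modifying it, so uncut substrate may exceed half the product's brightness whichever instrument takes the picture. The size of this effect isn't well established across gel systems, so add two lanes containing equal moles of fully cut and uncut substrate. Using unsaturated, background-subtracted bands, calculate f as the cut standard divided by the uncut standard. For each ribozyme, report 100 × cut/(cut + f × uncut).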